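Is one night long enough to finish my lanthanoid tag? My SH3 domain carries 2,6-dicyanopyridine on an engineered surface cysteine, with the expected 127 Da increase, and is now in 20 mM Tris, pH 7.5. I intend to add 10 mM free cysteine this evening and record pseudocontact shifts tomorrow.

**Best answer:** That mixture will probably leave both nitriles untouched, however fast other cyanopyridine ligations run. This condensation needs salt and concentrated aminothiol together. With salt alone, expect only one addition overnight.

Bring the sample to **300 mM NaCl and 0.5 M cysteine**, with 50 µM protein, 50 mM Tris-HCl and 10 mM TCEP at pH 7.5. Half an hour at 25 °C should finish it. The size of the salt effect may vary between proteins, so look for a total gain of 335 Da before going back to low-salt buffer.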